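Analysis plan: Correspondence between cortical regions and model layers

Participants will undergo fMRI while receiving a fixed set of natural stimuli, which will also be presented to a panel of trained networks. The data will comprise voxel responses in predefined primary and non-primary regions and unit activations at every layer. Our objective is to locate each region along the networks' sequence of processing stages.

We will select layers separately by cross-validated ridge regression, which reweights units, and representational similarity analysis, which does not. Resampling either alone would miss any dependence on that choice. Across network-region pairs, we will correlate relative depths between metrics and, within each metric, between participant halves. Weak split-half agreement will indicate noise. Strong split-half agreement alongside much weaker between-metric agreement will indicate metric dependence. Our conclusions will name layers only where the metrics coincide. Elsewhere, we will claim at most a regional ordering supported by both.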